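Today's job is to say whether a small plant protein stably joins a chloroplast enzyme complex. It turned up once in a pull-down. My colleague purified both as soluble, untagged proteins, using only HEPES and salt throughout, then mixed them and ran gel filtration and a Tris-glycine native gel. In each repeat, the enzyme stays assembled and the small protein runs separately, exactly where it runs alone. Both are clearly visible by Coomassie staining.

I would distrust an absence like this in solubilized membranes, where detergent can pull off one subunit and leave the others together. The concentration that does so varies between labs, so I would check with my own dilution series. These proteins, however, have never met detergent, and there is nothing to titrate down. The straightforward interpretation holds. I will show the mixture beside each component alone and report that the small protein does not stably join the enzyme under these conditions.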